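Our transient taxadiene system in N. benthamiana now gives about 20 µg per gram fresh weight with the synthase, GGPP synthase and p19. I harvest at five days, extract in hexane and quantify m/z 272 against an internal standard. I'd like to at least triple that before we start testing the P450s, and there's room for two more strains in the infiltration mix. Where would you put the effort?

I'd use the two slots for DXS and HDR, both plastid-targeted, assuming your synthase and GGPP synthase are too. DXS usually gives the biggest gain, and HDR relieves a later MEP bottleneck. Tripling is realistic, though not guaranteed.

Compare your current mix, plus DXS, and plus both on about six plants. Keep each strain at OD600 0.2, balancing the total with empty vector. Sample at days five and seven, harvesting earlier if the leaves brown.

If that falls short, try truncated HMGR with cytosolic versions of both enzymes, lacking their transit peptides. This may also suit your ER-bound P450s. HMGR can fake a gain by raising a host compound that shares m/z 272 and elutes just before taxadiene on HP-5ms, so include a control without taxadiene synthase and resolve the two before integrating.

Once you have a winner, combine its genes on one construct to free up slots. Acquire full scans too, since m/z 272 alone is a poor way to find oxidized products.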